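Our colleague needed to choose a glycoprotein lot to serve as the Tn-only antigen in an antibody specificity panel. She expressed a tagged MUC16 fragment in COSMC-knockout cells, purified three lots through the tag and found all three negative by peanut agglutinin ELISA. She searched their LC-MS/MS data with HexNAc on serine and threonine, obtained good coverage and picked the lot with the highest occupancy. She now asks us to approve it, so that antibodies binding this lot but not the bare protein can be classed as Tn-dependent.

Approval should wait, because her search could not have found anything except Tn. Removing the chaperone COSMC leaves the synthase gene C1GALT1 intact, and minor core 1 can persist at levels that MS sees and the ELISA does not. An antibody binding that fraction could be misclassified.

She should reprocess all three lots with HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) both variable on serine and threonine, allowing mixed peptides and full occupancy. If ions appear at m/z 274.092 or 292.103, she should include NeuAc (+291.0954 Da each).

A convincing hit lies 162.0528 Da above its all-Tn counterpart and yields the m/z 366.140 oxonium ion. Electron-transfer fragments are needed to place it, and unresolved positions should be labeled ambiguous. Intensities will rank the lots only roughly, since glycoforms ionize differently.

Residual core 1 is thinly documented and not every lab finds it, so her own spectra must decide. If the panel requires its complete absence, she should make the antigen in a C1GALT1 knockout and verify that product by MS.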